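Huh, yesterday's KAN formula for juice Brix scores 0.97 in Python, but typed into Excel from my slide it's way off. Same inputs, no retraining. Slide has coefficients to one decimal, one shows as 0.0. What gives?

Rounding on the slide is almost certainly the cause. That 0.0 is probably a small but important coefficient: 0.04 multiplying an input of 500 contributes 20, and rounding deletes it. The other constants matter too, because KAN formulas often put them inside exponentials or have large terms that nearly cancel.

Go back to yesterday's saved formula or model and print the expression at full precision, without ex_round or other display rounding. Avoid rerunning the fit or symbolic conversion, which could give you a different equation. Paste the coefficients into their own cells, reference those, and compare five samples with Python. They should agree to many decimal places.

For a quick confirmation, evaluate the slide version in Python. If it gives the same wrong answers as Excel, your spreadsheet is faithful to the slide.

If full precision doesn't cure it, check whether Python scaled the inputs or Brix values, and apply the same training means and standard deviations. Then check the translation. Python's log is LN in Excel, and Excel treats -A1^2 as (-A1)^2, so Gaussian terms need EXP(-(A1^2)). Comparing one term at a time will locate any remaining mismatch.

For the slide, try four significant figures and rescore that exact version, so the formula people copy earns the score printed beside it.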